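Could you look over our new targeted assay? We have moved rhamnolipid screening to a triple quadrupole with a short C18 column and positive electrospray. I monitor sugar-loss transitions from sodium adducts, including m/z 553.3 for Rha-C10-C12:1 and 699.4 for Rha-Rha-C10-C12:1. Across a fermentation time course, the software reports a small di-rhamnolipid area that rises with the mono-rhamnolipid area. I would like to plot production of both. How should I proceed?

Overlay the raw traces before plotting any areas. Electrospray can apparently put an extra rhamnose onto a mono-rhamnolipid. This happens ahead of the first quadrupole, so the product can pass your transition and rise along with the real compound.

1. Inject mono- and di-rhamnolipid standards separately to confirm that your gradient resolves genuine pairs. The di-rhamnolipid normally comes earlier. If they overlap, adjust the gradient, because coelution otherwise tells you nothing.
2. In samples, integrate the di-rhamnolipid only where it has its own peak. Flag a weak signal that mirrors the mono-rhamnolipid's apex and shape as a probable source artifact.
3. Do not reassign the lighter ion as a fragment merely because a heavier one accompanies it. Sugar loss also occurs, so check the direction against standard retention times.
4. Run pure mono-rhamnolipid at your samples' concentration while recording both channels. A coeluting response in the heavier channel supports addition. This control matters because nobody has established how common the effect is across instruments.

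If no separate peak appears, plot only the mono-rhamnolipid and record the di-rhamnolipid as not detected.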